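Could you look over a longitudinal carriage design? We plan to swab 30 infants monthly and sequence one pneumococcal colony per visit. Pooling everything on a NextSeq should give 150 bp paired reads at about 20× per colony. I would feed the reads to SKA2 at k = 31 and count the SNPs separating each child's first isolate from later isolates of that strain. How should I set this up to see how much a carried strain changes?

K-mer coverage is always lower than read depth. It averages at most depth × (L−k+1)/L for read length L, which gives you 16 before quality filtering takes its share. Many real split k-mers then fail SKA2's default minimum count of 5. Going by simulated reads, expect that default to hide about two thirds of the SNPs, so carried strains would seem more stable than they are. A count of 3 brings recall to around 90% with few false calls.

Your own counts should settle the value. Run `ska cov` at k = 31 on the shallowest colonies, and take a lower candidate from the fitted cutoff or the trough between the error and coverage peaks. Build one infant's series at both that value and 5, then compare distances, missing sites and `ska nk` totals.

Totals above genome size suggest errors or contamination, while persistently short totals call for more reads or mapping. If missing sites fall and totals approach genome size, rebuild every series with that `--min-count` and measure change from the new build.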